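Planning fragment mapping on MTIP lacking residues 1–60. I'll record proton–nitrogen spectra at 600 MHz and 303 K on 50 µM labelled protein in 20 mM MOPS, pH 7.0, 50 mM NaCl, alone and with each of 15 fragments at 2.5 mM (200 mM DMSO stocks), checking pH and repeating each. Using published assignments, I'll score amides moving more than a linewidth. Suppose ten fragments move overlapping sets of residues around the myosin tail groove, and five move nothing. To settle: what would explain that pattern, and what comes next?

Each fragment arrives from a 200 mM stock, so 2.5 mM brings 1.25% DMSO that the protein-only reference lacks. DMSO could enter the hydrophobic groove and move the same amides every time. However, the five silent samples contain the same amount, which puts its effect below the scoring threshold. Shifts that small would also leave the published assignments usable. Fragment acidity is covered by the pH checks.

Once diluted, a fragment can stay dissolved, precipitate, aggregate or bind. At fiftyfold excess, binding barely depletes it, and a Kd of 5 mM would still give about one-third occupancy. Precipitation could hide a binder among the five, while aggregates capturing protein would mainly broaden or weaken peaks, and would be unlikely to move a localised set.

The bound protein then reports through its amides, averaged with free protein in fast exchange. Because MTIP is flexible, some shifts may reflect groove closure instead of direct contact, and exchange-broadened residues drop out of the score. This limits the map's resolution without undermining the evidence for binding.

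The likeliest explanation is that ten fragments bind weakly in or near the myosin tail groove, a natural hot spot, while five bind too weakly or are insufficiently soluble. Next, titrate the ten at constant DMSO, including a solvent-only point, and fit affinities where solubility allows. Then test whether myosin A tail peptide displaces them, using ligand-observed NMR, and pursue analogues of the best competitors.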